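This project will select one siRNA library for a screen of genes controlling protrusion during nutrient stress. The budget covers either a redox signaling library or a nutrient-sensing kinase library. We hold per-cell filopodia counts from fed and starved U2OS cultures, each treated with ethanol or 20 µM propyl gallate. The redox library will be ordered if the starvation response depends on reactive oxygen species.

**Basis for the purchase.** The existing counts cannot rule out the redox library. Propyl gallate enhances this response, probably by acting like superoxide dismutase and increasing extracellular H₂O₂, the actual messenger. Requiring it to inhibit could send the entire screen toward the wrong genes.

**Additional cultures.** We will run these two-hour comparisons with matched vehicle:

- The primary comparison is starvation with or without 60 µg/mL catalase, alongside a heat-inactivated enzyme control.
- Fed cultures will be compared with or without 0.2 mM H₂O₂.
- Starved cultures containing propyl gallate will be compared with or without catalase.

**Endpoint.** Fractional inhibition equals (starved − starved with catalase) / (starved − fed), computed from mean counts within each independent experiment.

**Decision.** We will order the redox library if catalase suppresses induction and H₂O₂ reproduces it. Loss of the enhancement under catalase adds confidence. A negative catalase result will prompt tests of intracellular oxidants before any purchase, since the enzyme stays outside cells. An NADPH oxidase source is only inferred, so the screen will not be restricted to that family.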